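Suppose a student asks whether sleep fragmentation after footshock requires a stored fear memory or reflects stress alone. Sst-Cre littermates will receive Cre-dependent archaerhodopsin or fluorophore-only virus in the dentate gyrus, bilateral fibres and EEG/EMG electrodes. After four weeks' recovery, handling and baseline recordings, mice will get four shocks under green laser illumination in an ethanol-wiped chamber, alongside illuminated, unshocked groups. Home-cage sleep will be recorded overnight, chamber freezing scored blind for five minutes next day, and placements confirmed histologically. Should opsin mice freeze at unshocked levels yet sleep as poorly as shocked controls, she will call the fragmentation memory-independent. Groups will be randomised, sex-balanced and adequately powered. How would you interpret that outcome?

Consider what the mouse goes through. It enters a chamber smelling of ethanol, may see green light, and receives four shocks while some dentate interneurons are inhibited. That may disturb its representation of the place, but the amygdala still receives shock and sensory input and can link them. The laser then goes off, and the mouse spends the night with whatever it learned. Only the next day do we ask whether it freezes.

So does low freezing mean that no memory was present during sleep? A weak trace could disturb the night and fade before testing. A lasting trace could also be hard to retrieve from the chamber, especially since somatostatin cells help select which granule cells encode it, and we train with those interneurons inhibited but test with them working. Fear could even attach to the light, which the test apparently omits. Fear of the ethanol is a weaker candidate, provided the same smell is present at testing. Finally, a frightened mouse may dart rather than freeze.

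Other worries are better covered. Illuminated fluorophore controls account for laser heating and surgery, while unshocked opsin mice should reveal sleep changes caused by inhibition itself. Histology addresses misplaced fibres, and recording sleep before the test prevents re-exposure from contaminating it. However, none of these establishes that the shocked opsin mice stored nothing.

Could we draw a hidden memory out? The clearest difference between training and testing is one we imposed. If silencing let particular granule cells join the trace, silencing again may reactivate them when the chamber cannot. Recovery like this varies between labs, so we must check it in these mice.

I would withhold “memory-independent” and add one test after the sleep recording: two minutes with the laser off, three on at training power and two off, in both the training chamber and a novel one, counterbalancing order with the ordinary test. Shocked fluorophore mice will reveal fear of the light itself, and unshocked opsin mice any freezing caused by silencing alone. A reversible rise confined to shocked opsin mice would point to a stored memory that could have disturbed their sleep. No rise in either chamber would support her reading without proving it.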